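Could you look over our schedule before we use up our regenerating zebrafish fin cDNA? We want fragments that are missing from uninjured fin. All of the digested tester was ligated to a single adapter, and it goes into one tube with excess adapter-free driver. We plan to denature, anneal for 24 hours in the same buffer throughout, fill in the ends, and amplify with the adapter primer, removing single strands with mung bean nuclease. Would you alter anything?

Tester duplexes amplify exponentially only if they carry the right primer sites, so what matters is when those duplexes form. In two-adapter suppression subtraction, they form only after separate pools are mixed. A long incubation beforehand depletes the single strands, and extra PEG is then needed to drive their pairing.

You have one adapter and one tube. Your amplifiable duplexes accumulate from the start, and no later hybridization depends on leftover strands. Keep your buffer and your 24 hours, carry on with fill-in, amplification and nuclease treatment, and confirm candidates against both starting cDNAs.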